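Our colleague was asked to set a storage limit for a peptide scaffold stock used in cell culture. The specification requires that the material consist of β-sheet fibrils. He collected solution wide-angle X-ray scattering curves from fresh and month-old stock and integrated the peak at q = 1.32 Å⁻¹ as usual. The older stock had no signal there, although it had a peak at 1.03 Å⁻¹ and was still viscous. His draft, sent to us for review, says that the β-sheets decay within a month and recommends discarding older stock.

This draft could condemn stock that still meets the specification. By d = 2π/q, a 4.8 Å reflection has given way to one at 6.1 Å. That shows changed packing, but β-sheet fibrils can lack the strand reflection because peaks depend on the whole lattice. The new peak may be sheet stacking, although it is shorter than the typical 8–12 Å. That assignment is tentative without diffraction from aligned samples.

Before setting a limit, he should record amide I infrared spectra of trifluoroacetate-free material in D₂O, matching the stock's concentration, acidity and counterion. Matching age matters especially here, since a fresh preparation cannot reveal what a month of storage does. He should also check the old stock for fibrils by cryo-electron microscopy and small-angle scattering.

Fibrils and a strong, narrow band near 1620 cm⁻¹ would mean that differently packed β-sheets remain, and any storage limit should then rest on scaffold performance. If the band is absent, he should consider other conformations. For now, the draft should say that packing changes during storage and β-sheets are not excluded.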